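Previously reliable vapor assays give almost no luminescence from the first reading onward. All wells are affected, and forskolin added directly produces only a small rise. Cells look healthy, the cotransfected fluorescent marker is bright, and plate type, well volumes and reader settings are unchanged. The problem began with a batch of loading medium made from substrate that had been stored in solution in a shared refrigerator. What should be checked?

Check the substrate first, because it has most likely degraded in the refrigerator. GloSensor reagent is luciferin based and deteriorates in solution, especially with light exposure and repeated warming. Forskolin bypasses the receptor, so a poor response alongside a very low baseline in healthy, well-transfected cells points to the light-producing reaction.

The quickest test is to load wells from one transfection with either the suspect medium or medium made with freshly reconstituted substrate. Include a third set with fresh substrate in the base medium used for the bad batch, if any remains. Use your established concentration (Promega's standard starting point is 2% v/v), incubate for about two hours at room temperature in the dark, and read the baseline. Then add 10 µM forskolin and follow the signal for 15 to 20 minutes. No odorant is needed.

If both fresh substrate conditions recover, discard the refrigerated stock and everything made from it. If only the completely fresh medium works, the base medium is at fault, so check its identity, pH and buffering. Bicarbonate medium turns alkaline outside the incubator, which is why CO2-independent medium or HEPES-buffered HBSS is used. Check the batch's dilution calculation too, since too little substrate would look the same.

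If nothing recovers, find out whether the sensor plasmid prep or DNA mix changed at the same time, because a bright marker does not prove that the sensor is expressed. Repeat with a previously successful prep, alongside a constitutive firefly luciferase control. A bright control puts the fault with the sensor, while a dark one sends you back to the substrate or reader.

For future runs, dissolve the reagent in 10 mM HEPES at pH 7.5, keep dated, single-use aliquots protected from light at −80 °C, and make loading medium on the day. Confirm recovery with one known receptor and odorant pair, and repeat any experiments that used the suspect batch, as their negatives are uninterpretable.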